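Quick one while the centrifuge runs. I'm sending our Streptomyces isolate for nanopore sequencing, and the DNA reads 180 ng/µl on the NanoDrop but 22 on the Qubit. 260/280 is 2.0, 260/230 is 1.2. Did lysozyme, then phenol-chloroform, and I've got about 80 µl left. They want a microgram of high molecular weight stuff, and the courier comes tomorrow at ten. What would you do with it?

I'd treat it with RNase and do one bead cleanup today. Trust the Qubit: you have about 1.8 µg, and the excess NanoDrop signal is probably RNA, with some phenol or salt lowering the 260/230.

Add 1 µl of 10 mg/ml DNase-free RNase A for 30 minutes at 37 °C. Add 0.6 volumes of AMPure or similar beads, mix gently for ten minutes and wash twice with fresh 80% ethanol. Dry for only 30 seconds, then elute in 35 µl of 10 mM Tris, pH 8, for 30 minutes at 37 °C. Use wide-bore tips and keep the supernatant until you've checked recovery. Without beads, precipitate with sodium acetate and ethanol, then redissolve overnight.

At 70% recovery you'll have about 1.2 µg. Look for a 260/230 near 2, closer agreement between instruments, and a band at or above 23 kb when you run 50 ng on a 0.6% gel.

Email the facility now to ask their true minimum, since many accept less. If you fall short of that, extract again for a later courier.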